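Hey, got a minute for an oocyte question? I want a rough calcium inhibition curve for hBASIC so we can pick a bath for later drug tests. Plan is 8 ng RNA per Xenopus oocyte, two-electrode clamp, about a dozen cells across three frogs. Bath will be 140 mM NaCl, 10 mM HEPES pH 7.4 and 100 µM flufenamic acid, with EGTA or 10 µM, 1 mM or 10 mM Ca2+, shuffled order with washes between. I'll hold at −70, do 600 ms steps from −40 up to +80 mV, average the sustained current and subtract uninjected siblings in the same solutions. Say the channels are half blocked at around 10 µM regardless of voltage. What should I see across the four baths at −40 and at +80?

For simple one-site inhibition, the fraction of current remaining is 1/(1 + [Ca2+]/10 µM). Applying this to oocytes assumes that their own currents are small or subtract away.

High calcium could recruit endogenous calcium-activated chloride channels, adding outward current at +80 mV that resembles relief of block. However, flufenamic acid substantially inhibits them, and sibling subtraction removes the shared remainder. A serious artefact would require extra calcium entry in injected cells, just when hBASIC is almost completely blocked, so a small residual is likelier.

Unlike many cultured cells, oocytes also develop large hemichannel and other leak currents without divalent ions. Flufenamic acid suppresses much of this too, and the siblings experience the same baths. With good expression and brief EGTA exposures, the mismatch should be too small to spoil a rough curve.

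Relative to EGTA at each voltage, expect about 100%, 50%, 1% and 0.1% of the calcium-sensitive current in EGTA, 10 µM, 1 mM and 10 mM Ca2+, respectively. Currents should be inward at −40 mV and outward at +80 mV, with different amplitudes but the same fractional inhibition. The two millimolar baths will probably be indistinguishable from baseline, while 10 µM leaves room to detect either drug inhibition or potentiation.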